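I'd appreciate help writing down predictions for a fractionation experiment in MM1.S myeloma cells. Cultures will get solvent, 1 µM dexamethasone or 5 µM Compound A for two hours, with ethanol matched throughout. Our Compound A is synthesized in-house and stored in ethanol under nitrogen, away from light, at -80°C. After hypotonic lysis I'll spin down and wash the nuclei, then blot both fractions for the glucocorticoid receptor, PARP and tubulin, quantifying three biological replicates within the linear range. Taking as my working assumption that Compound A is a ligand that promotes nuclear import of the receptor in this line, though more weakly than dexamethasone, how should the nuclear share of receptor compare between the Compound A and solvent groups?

Let's start with what hypotonic fractionation relies on. It works well for steroid-activated receptor, which binds tightly enough in the nucleus to survive lysis and washing, while loosely held receptor leaks out. We therefore measure import plus retention. Compound A is not a steroid, and it supports receptor dimerisation and binding to classical response elements poorly, so we should ask whether its receptor would stay in the pellet. To erase the difference from solvent, nearly all the extra imported receptor would have to escape. Monomeric receptor still has its DNA-binding domain and can tether to other chromatin proteins, so with brief, cold, low-salt washes, partial loss is more plausible. PARP and tubulin will show how clean our fractions are, though they won't report that leakage.

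The method also assumes a ligand that lasts through treatment. Steroids are robust, whereas Compound A can cyclise to an aziridine and hydrolyse in aqueous solution, so could we be adding a dead reagent? We would need to lose most of it before it acted. Storage at -80°C under nitrogen makes that unlikely for a properly characterised batch, and import begins within tens of minutes. If we dilute it into medium immediately before use, decay over two hours may trim the response but is unlikely to abolish it.

On your working assumption, then, we predict a higher nuclear share with Compound A than with solvent, and a lower share than with dexamethasone. We should see a modest gain in the nuclear band and a corresponding cytoplasmic loss, which may be harder to spot. We calculate the share as nuclear receptor divided by nuclear plus cytoplasmic receptor, correcting for the proportion of each fraction loaded, with PARP staying nuclear and tubulin cytoplasmic in all three groups.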